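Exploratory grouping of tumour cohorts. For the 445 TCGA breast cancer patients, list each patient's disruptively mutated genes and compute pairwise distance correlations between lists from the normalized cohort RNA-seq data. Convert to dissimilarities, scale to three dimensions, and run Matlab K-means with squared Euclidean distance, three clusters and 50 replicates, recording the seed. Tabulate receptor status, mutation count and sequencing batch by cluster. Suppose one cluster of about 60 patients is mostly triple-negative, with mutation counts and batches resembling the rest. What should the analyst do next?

The size of the enrichment comes first. Triple-negative tumours make up roughly 15% of breast cancers, so a random group of 60 would contain about nine. A majority means more than 30, far beyond chance, and receptor status was not an input to the clustering.

One possible distortion is list length. Sample distance correlation tends to rise with the number of genes included, so patients with a few mutations could separate from those with dozens for purely numerical reasons. To explain this cluster, however, its mutation counts would have to differ appreciably from the rest, and they do not. The similar batch distribution likewise argues against a processing artefact.

Compression is another consideration. About 99,000 pairwise values are reduced to 1,335 coordinates, and K-means will return three groups even from a continuum. Fifty starts should be ample for so small an optimization, but do not establish that three natural groups exist. This limits claims about sharp boundaries, although it would not manufacture such a strong receptor association.

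Shared genes matter more for interpretation. TP53 is mutated in roughly 80% of triple-negative tumours and about a quarter of luminal ones. Two short lists containing it share an identical expression variable, which raises their correlation, although this contribution is diluted in longer lists. The cluster could therefore partly reflect a familiar driver, which would still be a real biological association.

The analyst should carry the cluster forward as a credible exploratory finding and identify the genes and pathways that define it. That means tabulating its recurrently mutated genes, repeating the analysis without TP53, and checking that membership broadly persists under patient resampling and nearby choices of dimension and cluster number. Comparison with basal-like status and testing in an independent cohort would then show whether the grouping adds anything to the known subtype.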